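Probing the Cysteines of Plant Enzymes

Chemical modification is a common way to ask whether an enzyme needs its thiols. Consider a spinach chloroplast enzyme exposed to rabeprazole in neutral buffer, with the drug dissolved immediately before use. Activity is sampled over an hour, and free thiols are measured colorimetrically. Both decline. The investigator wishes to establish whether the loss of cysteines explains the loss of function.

The customary test is rescue by DTT, with failure taken to exclude cysteine. That inference is unsafe for omeprazole-type drugs. Although they form reducible disulfides after acid activation, unactivated drug can block cysteine in a form that withstands reduction. DTT then arrests inactivation without returning either activity or thiols. A thioether at benzimidazole C2 is the probable explanation, although its structure and generality remain uncertain.

The investigator should therefore measure both properties before and after 15 minutes in 5 mM DTT. Samples for thiol counting are centrifuged, desalted and assayed again for protein, since precipitation and leftover DTT distort the count. With Ellman's reagent in SDS and a 1 cm cell, the absorbance change at 412 nm is divided by 13,600 and by the molar subunit concentration.

When neither property recovers, cysteine modification remains a strong candidate. Reduction in denaturant tests for an inaccessible disulfide, while circular dichroism and size exclusion reveal unfolding or dissociation. The responsible residue is then identified by mutating cysteines individually, because the drug may also modify some that are irrelevant to activity.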